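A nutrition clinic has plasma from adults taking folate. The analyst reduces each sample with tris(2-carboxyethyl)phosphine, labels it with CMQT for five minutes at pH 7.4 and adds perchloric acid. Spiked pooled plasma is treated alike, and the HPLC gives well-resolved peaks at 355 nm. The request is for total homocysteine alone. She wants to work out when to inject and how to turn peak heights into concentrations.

Complete the reduction and labelling before adding acid, then centrifuge and inject as usual. This follows from how the signal forms.

1. Reduction releases homocysteine from disulfides, including those with protein, so the free thiol represents the total concentration, C.
2. Excess CMQT converts a fraction, f, into the absorbing derivative. Peak height is therefore H = k × f × C, where k is the response factor.
3. Reading against calibrators gives a reported concentration of C × f(sample) / f(calibrator). Labelling time biases the answer when those fractions differ.
4. They can differ for HPPTCA, the ring compound of cysteine and pyridoxal phosphate. Residual CMQT labels it only after acidification, over roughly five hours at room temperature, so measuring it requires that wait.
5. Here the sole analyte is homocysteine, whose free thiol reacts within minutes. Both fractions are already close to one when the acid goes in, and waiting gains nothing.

The analyst should plot calibrator height, minus the unspiked pool's height, against added homocysteine. The slope is k, and each patient's result is C = H / k.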